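Equal reporter signals, read hastily, suggest equally active proteins. Yet when cultured cells overexpress two variants overnight, the weaker can draw level with the stronger, probably because the response saturates. Reading sooner or using less DNA can expose the gap. Any test run with a surplus risks understating differences.

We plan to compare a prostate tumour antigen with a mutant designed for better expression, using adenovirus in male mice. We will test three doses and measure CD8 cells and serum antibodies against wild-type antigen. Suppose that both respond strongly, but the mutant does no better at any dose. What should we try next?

Both candidates are again being supplied in bulk, so match the parts.

- The potent vector corresponds to overnight overexpression.
- The immune response corresponds to the reporter signal.
- Shelving the mutant corresponds to calling the proteins equally active.
- Diluting the vector corresponds only loosely to using less DNA, since it may fail to expose the gap.

Adenovirus can hide a real improvement across a titration, possibly because antigen per transduced cell stays high as the number of those cells falls.

Try a less potent format before shelving anything. Start with ten mice per group and 1.5 µg of mRNA in lipid nanoparticles, as intramuscular prime and boost. For antibodies alone, try 5 µg of protein in squalene emulsion. Confirm that wild type gives a measurable response clearly below its adenoviral one, and retain the mutant if it then wins reproducibly.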